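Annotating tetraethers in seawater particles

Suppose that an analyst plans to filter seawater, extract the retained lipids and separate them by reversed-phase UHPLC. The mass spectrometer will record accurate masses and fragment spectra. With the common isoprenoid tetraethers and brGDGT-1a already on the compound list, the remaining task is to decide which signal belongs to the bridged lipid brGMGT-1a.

Begin the search immediately after brGDGT-1a (m/z 1022.010). On one reversed-phase method, brGMGT-1a gives two maxima, lagging that compound by about 0.4 and 0.7 minutes. Bridged isoprenoid tetraethers precede their unbridged partners by a few minutes, so reasoning by analogy places the search too early.

Plot m/z 1019.994, examining the minute following brGDGT-1a before the remainder of the chromatogram. Since brGDGT-1b shares this mass, assign a peak only when both its accurate mass and its MS/MS spectrum agree with published data for brGMGT-1a. Include both maxima when both agree.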